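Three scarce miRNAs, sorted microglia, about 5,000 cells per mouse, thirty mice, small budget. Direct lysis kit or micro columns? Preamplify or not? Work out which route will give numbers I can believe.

I would use micro columns and skip preamplification unless a pilot shows you need it. Columns concentrate the sample and remove inhibitors, whereas direct lysis usually lets you put only a small fraction into the RT. Sorting 5,000 cells also adds roughly 5 to 20 µL of sheath fluid, enough to compromise a small lysis reaction.

As a rough calculation, ten copies per cell gives 50,000 molecules. If you recover half, reverse transcribe a third of that and put a tenth of the cDNA in each well, you have about 800 copies before RT losses, which is comfortably measurable. At one copy per cell you have 80, which becomes marginal after those losses.

Sort a fixed cell number straight into about 700 µL of QIAzol, vortex and freeze at -80°C. Add a cel-miR-39 spike, extract with miRNeasy Micro or an equivalent that retains small RNAs, including a DNase step, and elute in 14 µL. Don't bother with a NanoDrop at this yield. Use stem-loop TaqMan assays with freshly pooled RT primers, checked against single reactions, so that you needn't divide the RNA between targets. Run triplicates and normalize to two stable, abundant miRNAs, using the spike to check recovery. Balance your experimental groups across sort days, extraction batches and plates.

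Before committing the thirty mice, pilot this on two or three spare sorts, with a fourfold dilution and a sheath fluid blank. Split one sort into DNase-treated and mock-treated halves, because genomic DNA may add a weak signal that matters for scarce targets and that no-RT controls can miss. If the normalized values match, DNase is optional. If the targets come up below about Ct 32, replicates agree within half a cycle and the dilution adds two cycles, go ahead. At Ct 32 to 35, try more input first, then 12 cycles of preamplification for every sample, checking that it preserves the dilution difference. If wells drop out or approach the blank, sort more cells or pool mice within groups, counting each pool as one replicate, because preamplification cannot restore missing molecules.

Direct lysis is the better buy only if your pilot signals are strong and a side-by-side comparison matches the columns. Use the kit's DNase option, since lysates retain all the genomic DNA.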